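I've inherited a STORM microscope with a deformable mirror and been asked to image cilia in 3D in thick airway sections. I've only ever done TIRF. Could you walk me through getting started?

Start with beads, then a thin sample, and only then tissue. The big changes from TIRF are higher background and aberrations that grow with depth. The mirror corrects most of those aberrations and can add the astigmatism that encodes z.

First, find and back up the mirror's calibration and system correction files, since zero voltage is not flat. Warm up for an hour and check that 100 nm beads look round and defocus symmetrically. Add astigmatism, starting around 60 to 100 nm RMS, and record a calibration over ±750 nm in 20 nm steps. Practise on microtubules until their axial width is below about 100 nm.

For tissue, begin with 10 µm sections mounted directly on coated #1.5H coverslips. Label acetylated tubulin with Alexa Fluor 647, add fiducial beads, and use fresh glucose oxidase and catalase buffer with 50 to 100 mM MEA near pH 8. Choose cilia close to the coverslip and lying parallel to it, and wash off mucus before fixation if you can.

Use inclined illumination, and optimize spherical aberration, coma and astigmatism on a nearby bead before adding your calibrated astigmatism. Collect 30,000 to 50,000 frames at 20 ms and a few kW/cm², with focus lock on. Cilia are densely labelled, so delay 405 nm activation until blinks are sparse.

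Once cross-sections look like rings about 200 nm across, go deeper, stepping focus by 250 nm. Tens of micrometres in with an oil objective, leftover spherical aberration makes spots rounder, and recalibration alone cannot restore z sensitivity. Increase astigmatism with depth, simulating the point spread function to find the amplitude that matches your coverslip curve. Check that the rings aren't flattened, and expect background to limit you beyond about 50 µm.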